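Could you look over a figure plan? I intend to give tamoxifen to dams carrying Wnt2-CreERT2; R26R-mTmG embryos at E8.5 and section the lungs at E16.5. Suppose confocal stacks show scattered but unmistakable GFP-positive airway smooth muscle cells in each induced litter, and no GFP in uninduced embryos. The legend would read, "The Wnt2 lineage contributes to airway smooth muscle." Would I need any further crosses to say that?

Go ahead with mTmG and keep that legend. Reporter choice becomes a problem when you argue from missing label or treat the labeled cells as the entire lineage, since R26R-EYFP typically marks over ten times more lung cells after this pulse. Your sentence rests on cells you can see, backed by clean uninduced controls, and positive mTmG findings in this lineage hold up with EYFP. Labeling additional descendants would leave your claim intact. Show GFP and the smooth muscle marker in the same cells, include the control, and skip the extra cross.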